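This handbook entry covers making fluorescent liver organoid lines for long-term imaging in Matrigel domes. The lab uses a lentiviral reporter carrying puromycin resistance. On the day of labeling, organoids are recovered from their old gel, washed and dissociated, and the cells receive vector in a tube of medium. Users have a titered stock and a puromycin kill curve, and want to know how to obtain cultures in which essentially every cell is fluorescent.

A hasty assessment would predict failure from the word Matrigel and call for a different gel. That worry applies when vector must cross matrix that has already set. There, pure Matrigel permits almost no labeling, whereas a 1:1 mixture with 0.5 wt% alginate microgels can let most organoids be labeled. Here the cells meet the vector in suspension, with no gel in the way, so follow the standard procedure.

1. Pilot a few vector doses on the washed cells, because susceptibility varies between lines.
2. Carry a vector-free sample through every step, since it reveals background fluorescence and shows when selection is complete.
3. Wash out the vector and allow time for resistance to be expressed, so that transduced cells survive the drug.
4. Select at the kill-curve concentration before the final embedding, because unlabeled survivors would produce mosaic organoids.
5. Embed in ordinary Matrigel. Delivery is finished, so microgels would add nothing to it.
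6. Score fluorescent cells within organoids, because counting positive organoids alone cannot demonstrate uniformity.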